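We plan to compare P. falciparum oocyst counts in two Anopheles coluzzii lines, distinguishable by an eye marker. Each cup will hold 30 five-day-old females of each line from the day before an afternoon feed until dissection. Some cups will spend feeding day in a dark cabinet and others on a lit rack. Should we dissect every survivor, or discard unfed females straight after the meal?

Best answer: Age differences are a common worry when comparing lines, but your females are all five days old.

The two storage places catch my eye, because an environmental difference can pass for a biological one when each group has its own location. Darkness around the meal does raise oocyst prevalence and intensity in this species, even among equally well-fed females, so a line housed in the dark could look more susceptible.

That requires the lines to receive different lighting, however. Yours share every cup in equal numbers, so whatever light reaches one reaches the other.

Take your second option. Unfed females would add zeros that reflect appetite rather than susceptibility. Keep the engorged ones, score the eye marker at dissection, and compare the lines with cup in the model as usual. Your housing can stay as planned.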